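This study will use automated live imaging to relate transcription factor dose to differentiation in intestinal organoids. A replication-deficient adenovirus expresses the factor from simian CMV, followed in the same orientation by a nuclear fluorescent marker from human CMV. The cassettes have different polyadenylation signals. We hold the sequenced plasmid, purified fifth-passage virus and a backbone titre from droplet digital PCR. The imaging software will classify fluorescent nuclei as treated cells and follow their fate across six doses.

Replace one CMV promoter with an unrelated one before the main experiment, using human CMV and human EF1α with distinct polyadenylation signals, even if expression falls somewhat. Simian and human CMV share only about 61% identity, yet they can recombine during virus growth and nearly eliminate the intervening gene within three passages. Here the deleted virus would still light up nuclei, so cells lacking the factor would be scored as treated. Neither the plasmid sequence nor the titre would expose this.

The existing stock will be presumed mostly deleted until tested. It and any replacement will go through these steps.

1. We will map the predicted deletion product, which has one hybrid promoter followed by the marker.

2. We will select digests that distinguish this product from the full genome, including one that releases the factor gene as a separate fragment.

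3. We will digest DNA from purified virus at the working passage beside its parental plasmid, looking for new bands and a factor band that is faint relative to backbone bands.

4. We will count factor and backbone copies in both samples by droplet digital PCR. Retention is (factor/backbone in virus) divided by (factor/backbone in plasmid). This is a ceiling on the intact fraction, because a genome can keep the amplicon and be damaged elsewhere.

5. We will reject stocks with substantial deletion. For accepted stocks, differentiation will be modelled against backbone dose multiplied by retention.

If both genes prove to need CMV, we could mix two single-cassette vectors and titrate their ratio. That would suit only an endpoint that does not require each cell to receive both, so fluorescence could no longer define treatment.

Evidence on the human and simian pair is narrow and qualitative, and it gives no general loss rate or safe identity threshold. Success with EF1α may also depend on the construct, which is why the replacement undergoes the same checks.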